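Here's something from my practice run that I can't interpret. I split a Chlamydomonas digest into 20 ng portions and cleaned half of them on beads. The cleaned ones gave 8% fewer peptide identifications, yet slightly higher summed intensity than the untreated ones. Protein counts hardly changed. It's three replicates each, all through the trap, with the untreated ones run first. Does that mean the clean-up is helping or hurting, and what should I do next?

It's probably hurting slightly, as beads lose some peptides at 20 ng. But with three replicates and the untreated samples run first, drift could explain both changes, and steady protein counts argue against serious loss. Unless your digest contains detergent or visible pigment, I'd use the trap alone for now.

To settle it:

- Plot identifications against run order. A steady decline suggests drift, while a step at the first cleaned sample suggests the beads.
- Compare intensities of shared peptides across the gradient, since a few strong signals can dominate the sum. Early or late losses suggest selective recovery.
- Repeat with four or five pairs in randomised order, after two conditioning injections.
- If they're carboxylate beads, include portions given 0.01 to 0.1% mixed-length polyethylene glycol (PEG 200 to 8000) before binding. It may more than offset the loss, probably by stopping hydrophobic peptides sticking. Traces remain, so keep using the trap.

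Keep the beads only if they reproducibly improve identifications or precision, or if untreated samples raise trap pressure or carryover.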